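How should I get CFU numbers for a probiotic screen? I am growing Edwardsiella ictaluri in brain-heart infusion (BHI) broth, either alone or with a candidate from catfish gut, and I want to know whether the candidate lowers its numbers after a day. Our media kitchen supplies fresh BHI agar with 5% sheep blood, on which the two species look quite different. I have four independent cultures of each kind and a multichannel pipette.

The usual first choice is to spot serial dilutions on the plates already at hand, and that will serve you well.

There is a known catch when this organism is counted on plain BHI agar. It can grow as patches with no countable colonies, and adding bovine liver catalase at 100 U/mL corrects that. The observation is limited to one strain, and the presumed cause is peroxide in the medium. Your plates, however, contain sheep blood. Red cells are rich in catalase, so the agar already breaks down peroxide, and blood agar is a standard medium for this species. You have nothing to add.

1. Let the plate surfaces dry enough that drops will not run together. Use the same batch throughout.
2. Mix each culture well and transfer 20 µL into 180 µL of sterile saline. Continue for eight tenfold steps, mixing and changing tips each time.
3. Place three 10 µL drops of each dilution on the agar and let them soak in before inverting the plates. Include the candidate alone as a guide to its appearance.
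4. Incubate at 30 °C. Inspect the next day and again at 48 hours, and take your reading once the numbers have levelled off.
5. Find a dilution with about 3 to 30 distinct E. ictaluri colonies in each drop. As with any plate count, neighbouring dilutions should differ about tenfold, and spots overgrown by the other species should not be scored.
6. Average the three drops, multiply by the dilution factor, and divide by 0.01 mL to get CFU/mL.
7. Convert each culture's value to log₁₀, and subtract the mean for the mixed cultures from the mean for the pure ones. Report this log reduction with a confidence interval, treating the four cultures in each group as your replicates.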